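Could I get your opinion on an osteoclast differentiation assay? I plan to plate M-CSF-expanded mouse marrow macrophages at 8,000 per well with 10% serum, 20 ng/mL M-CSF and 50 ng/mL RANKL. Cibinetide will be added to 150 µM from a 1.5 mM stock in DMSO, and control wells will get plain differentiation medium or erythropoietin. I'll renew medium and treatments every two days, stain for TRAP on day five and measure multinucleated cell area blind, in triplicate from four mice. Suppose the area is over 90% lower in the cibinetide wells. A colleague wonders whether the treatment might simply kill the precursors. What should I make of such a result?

Killing is plausible, but the likeliest culprit is the solvent. Diluting 1.5 mM stock to 150 µM puts 10% DMSO in the wells, roughly a hundred times the usual 0.1%. Five days of that should kill most precursors without any peptide, and neither control is matched for it. Any toxicity from cibinetide itself would be hidden.

Use an aqueous or much more concentrated stock, keep DMSO at about 0.1% or less, and match the vehicle across wells. Run a dose series with viability measurements, including M-CSF-only cultures.

As designed, the reduction would most likely reflect DMSO toxicity and would tell you nothing about whether cibinetide inhibits differentiation.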